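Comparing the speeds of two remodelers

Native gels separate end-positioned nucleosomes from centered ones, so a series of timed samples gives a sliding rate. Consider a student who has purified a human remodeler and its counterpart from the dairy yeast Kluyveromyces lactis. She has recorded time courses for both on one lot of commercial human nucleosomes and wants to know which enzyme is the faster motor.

Only one of these enzymes has been given its own histones. Vertebrate histones can slow a yeast remodeler by tens of times, as happens with Saccharomyces INO80, even while regulation by flanking DNA looks normal. Her ranking could therefore reflect the substrate. The penalty cannot be assumed for other enzymes and must be measured. She should assemble K. lactis and human histones on identical DNA, then assay both enzymes on both under the same saturating, single-turnover conditions. Each enzyme's speed should be quoted on its own histones, with the crossed pairs showing the substrate's contribution.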